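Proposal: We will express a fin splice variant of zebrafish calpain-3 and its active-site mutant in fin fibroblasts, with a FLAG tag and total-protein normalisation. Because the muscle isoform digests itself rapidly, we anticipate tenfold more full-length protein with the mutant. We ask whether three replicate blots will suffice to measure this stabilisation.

Review: The replicate number rests on an effect size borrowed from another form of the enzyme in another tissue. Blocking one route of breakdown produces a large gain only where that route carried most of the traffic. Here, splicing may have slowed self-cleavage, and fibroblast proteases may attack sites that the mutant still carries. I suspect that tenfold is too high, in which case three blots could miss a modest difference and the authors might blame their construct.

An active-site mutation removes only the cutting that a protease does itself. In melanoma cells, an 84 kDa calpain-3 variant and its mutant give comparable full-length bands and similar fragments, probably through other proteases, although essentially only the wild type harms the cells. The fish variant could go either way, so the proposal should show both outcomes. I recommend a pilot with empty vector, wild type and mutant harvested together, with parallel samples lysed directly in denaturing buffer and activity checked on a substrate. Divide fragment signal by fragment plus full-length signal in each lane, and choose the replicate number from the pilot's difference and scatter.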